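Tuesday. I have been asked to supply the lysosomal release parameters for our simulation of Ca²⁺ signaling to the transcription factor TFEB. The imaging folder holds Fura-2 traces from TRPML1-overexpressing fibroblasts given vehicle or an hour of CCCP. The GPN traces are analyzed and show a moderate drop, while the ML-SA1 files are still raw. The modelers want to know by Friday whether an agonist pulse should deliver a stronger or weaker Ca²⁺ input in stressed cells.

My first thought is to scale release down by the GPN drop. But that assumes gating is unchanged, and could give the modelers the wrong sign. Flux is roughly N × Po × D, for channel number, open probability and driving force. An hour of mitochondrial ROS can keep Po high, leaking away some of the store while making the agonist peak bigger. A large N from overexpression doesn't prevent that. If D were 0.6 of control and Po doubled, flux would still be 1.2 of control. My provisional answer is therefore a stronger initial input.

First I need to verify that ML-SA1 was below saturation, and that the probes went onto separate sister coverslips in Ca²⁺-free solution with 1 mM EGTA. Otherwise I'll request new recordings.

Then I'll subtract baselines and compute CCCP over vehicle for each probe. With GPN down, an agonist ratio above one would support tonic activity, so the model would need a resting leak, a smaller store and greater agonist-driven opening. If both are down, I can support depletion but cannot dismiss sensitization. Had only the agonist fallen, I would suspect fewer or inhibited channels.

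I shouldn't turn these ratios into exact Po values. Peaks also depend on clearance, GPN can recruit ER Ca²⁺, and nobody has measured the lumen here.

To constrain gating, I'll request whole-endolysosome recordings with fixed luminal solution. I expect more basal current in these cells, and more agonist-evoked current in untransfected ones. Either 5 mM N-acetylcysteine or substituting oxidant-insensitive zebrafish TRPML1.1 should remove most of the basal rise, though I can't assume those controls carry over to Fura-2. Block might require 50 μM ML-SI3. I'll also ask for acute CCCP addition and a pH measurement finer than LysoTracker.

Friday's handover will keep content and gating as separate parameters, and flag that enhancement may disappear with saturating agonist or an almost exhausted store.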